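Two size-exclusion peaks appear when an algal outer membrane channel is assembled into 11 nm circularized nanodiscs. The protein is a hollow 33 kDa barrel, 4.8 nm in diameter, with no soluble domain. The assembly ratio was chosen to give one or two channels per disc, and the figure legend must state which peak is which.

A hurried legend would call the first peak two channels, overlooking the lipid lost. The belt caps the area A, so n channels of footprint P leave N = 2(A − nP)/0.6 lipids, with areas in nm². Each 18 nm² channel therefore expels about 60 lipids, or 42 kDa, while contributing only 33 kDa. Doubly occupied discs can consequently be smaller and emerge second, even alongside singly occupied discs from a smaller scaffold. Write "two channels" against the second peak, treating that as a prediction until cryo-EM of each peak confirms it.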